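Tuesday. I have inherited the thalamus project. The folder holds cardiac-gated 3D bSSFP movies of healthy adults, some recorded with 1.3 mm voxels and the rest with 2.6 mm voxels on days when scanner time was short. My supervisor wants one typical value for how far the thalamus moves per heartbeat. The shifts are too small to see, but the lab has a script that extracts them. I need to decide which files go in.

Ordinarily I would match matrix size and physical smoothing, then pool everything, but that could leave the average too high. Our script uses phase-based optical flow, which infers motion from intensity changes, and voxels beyond roughly 1.8 mm can inflate its estimates. I cannot count on partial volume damping the movement, since flickering tissue-fluid mixtures may register as displacement. That explanation is unproven, and no correction factor exists. I will report the 1.3 mm scans alone, unless scanning a volunteer twice at each resolution shows agreement within scan-rescan variability.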